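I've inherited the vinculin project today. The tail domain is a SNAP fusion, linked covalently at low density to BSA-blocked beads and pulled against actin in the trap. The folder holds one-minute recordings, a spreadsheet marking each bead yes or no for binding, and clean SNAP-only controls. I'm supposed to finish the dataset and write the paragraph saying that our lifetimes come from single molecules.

What earned a yes in that spreadsheet? If one event was enough, I may be counting vinculin that stuck to the BSA and left with the first pull. That would pad the active fraction, and those events could be short because bond and anchor failure rates add. SNAP alone doesn't bind actin, so that control can't tell me.

The evidence for this is only qualitative, so I need my own check. I'll leave out benzylguanine and keep everything else, including the full fusion. Then I'll rescore, with yes meaning at least two separate loaded events. One-timers get their own column and remain in the total, but contribute no lifetimes. If my mocks earn a yes, I'll wash harder or ask for more events.

One minute may be too brief. I'd miss a real molecule with probability exp(−kT)(1 + kT) in time T, so if repeaters give k of two per minute, I need three minutes.

After that, I'll dilute to roughly 10% active and fit only beads with tens of events, all single-step. Even then, I can't claim a monomer.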